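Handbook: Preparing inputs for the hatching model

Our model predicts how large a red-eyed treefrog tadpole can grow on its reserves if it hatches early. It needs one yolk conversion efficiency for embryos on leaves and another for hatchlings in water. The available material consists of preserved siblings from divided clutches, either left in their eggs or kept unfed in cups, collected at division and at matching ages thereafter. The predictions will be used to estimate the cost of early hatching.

1. Inspect the guts of both groups before fitting anything. Photograph each underside through a dissecting microscope, opening it if necessary, and rate yolk, foreign matter and feces individually against the unhatched siblings. Tadpoles in unfed cups may graze biofilm, which the model would count as growth from reserves.
2. End the fitting window at the last sample before ingestion shows. Removing a meal later leaves behind whatever tissue it has built.
3. Within that window, compute dry tissue gain over dry yolk loss per clutch and treatment. Dissect carefully, since yolk lies within the gut coils and other contents belong in neither mass.
4. Test the model's sensitivity. If swallowed matter supplies a fraction f of the gain, efficiency is multiplied by 1/(1 − f). A fifth would inflate it by a quarter, making early hatching look too cheap. Treat f as an assumption, because evidence for ingestion is qualitative and from a single species.
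5. If no window remains, repeat with rinsed hatchlings, filtered water and frequently replaced cups. Reinspect them, since cleanliness cannot guarantee fasting.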